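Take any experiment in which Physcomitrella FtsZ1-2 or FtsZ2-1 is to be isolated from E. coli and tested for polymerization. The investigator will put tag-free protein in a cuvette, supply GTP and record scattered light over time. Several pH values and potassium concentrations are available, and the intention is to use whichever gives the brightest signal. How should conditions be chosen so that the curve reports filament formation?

Assemble with GTP at pH 10 and 100 mM KCl, with 5 mM MgCl₂, after purifying in low-salt, sodium-free glycine at pH 9.5–10.5. Keep 5% glycerol throughout.

The reason is that, roughly, signal = background + filament scattering + aggregate scattering. For these two recombinant moss proteins, neutral or acidic pH and higher salt increase the last term, so maximizing brightness can select for precipitation. Subtracting background isolates filaments only when aggregation is small. Stay alkaline, therefore, and accept the curve once electron microscopy shows filaments with GTP and none without.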